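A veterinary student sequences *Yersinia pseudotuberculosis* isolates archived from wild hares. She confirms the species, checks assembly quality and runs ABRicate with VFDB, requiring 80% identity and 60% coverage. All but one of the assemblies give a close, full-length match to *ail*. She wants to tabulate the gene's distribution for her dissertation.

**When does this screen give misleading negatives?**

In *Y. enterocolitica*, it can miss all *ail* carriers while detecting other virulence genes, probably through reference divergence. Absence there needs a same-species positive control and confirmation by annotation.

**Does that concern apply to her isolates?**

No. They are *Y. pseudotuberculosis*, whose *ail* these settings detect, as her own matches show.

**What should she do?**

She should tabulate the results as usual, marking *ail* as not detected in the remaining assembly and stating her database version and cutoffs.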